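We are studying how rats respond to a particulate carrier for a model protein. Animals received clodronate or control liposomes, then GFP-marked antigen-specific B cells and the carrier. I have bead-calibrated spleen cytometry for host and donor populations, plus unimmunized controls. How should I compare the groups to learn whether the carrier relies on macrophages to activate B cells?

Clodronate can reduce the entire splenic B cell population, lowering responder counts even when activation is intact. The mouse evidence is thin and varies between labs, so check total B cells in your rats. If they fell, express each donor subset as a percentage of that spleen's B cells, and present the overall loss separately. A merely proportional decline gives no evidence that the carrier needs macrophages. Confirm that unimmunized donor frequencies agree between treatments. If their absolute donor numbers agree instead, stay with counts, because percentages would flatter the treated rats.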